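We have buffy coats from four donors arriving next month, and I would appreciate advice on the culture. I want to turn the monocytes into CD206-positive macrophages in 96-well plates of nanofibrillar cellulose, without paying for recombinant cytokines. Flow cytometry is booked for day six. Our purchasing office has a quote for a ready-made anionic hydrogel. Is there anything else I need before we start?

Ask what group that hydrogel carries before accepting the quote. It is probably carboxylate, which leaves more than half the cells negative. With phosphate you can hope for around four in five positive, whereas sulfate is barely better than plain cellulose. Equal stiffness and substitution do not close the gap.

Buy phosphorylated wood fibrils at 0.5% solids and roughly 0.84 mmol/g. Sterilize them for 15 minutes at 121°C. To keep them near that concentration, combine 950 µL of gel with 50 µL of 10× PBS using a positive-displacement pipette, then stir in 50 µL of concentrated monocytes. Settle the cell density in a pilot.

Place 40–50 µL in each well and bring it to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin. Add another 100 µL on day three.

On day six, record viability, percentage positive and fluorescence intensity. Keep enough cytokine for an M-CSF/IL-4 control from every donor, alongside unstimulated cells. Experience is limited to one such material and few donors, so those controls are your check on the batch.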